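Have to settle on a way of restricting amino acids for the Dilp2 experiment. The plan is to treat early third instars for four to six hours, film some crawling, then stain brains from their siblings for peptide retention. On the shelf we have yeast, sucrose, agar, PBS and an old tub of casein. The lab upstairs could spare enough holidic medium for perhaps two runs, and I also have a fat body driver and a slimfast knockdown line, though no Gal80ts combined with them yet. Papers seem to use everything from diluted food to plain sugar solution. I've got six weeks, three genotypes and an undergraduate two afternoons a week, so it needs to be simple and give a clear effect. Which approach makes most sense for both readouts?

I'd use sucrose in PBS, with no protein, for both readouts. Complete withdrawal gives you the best chance of clear Dilp2 retention within hours, and the sugar maintains an energy supply. Avoid 20% sucrose, which can speed crawling through thirst and start killing larvae beyond five hours.

Make 5% sucrose in PBS set with 1% agar, and the same with 10% yeast for fed controls. Use four-hour egg collections, rear at equal density, and treat at about 74 to 76 hours after laying at 25 C, before critical weight. Briefly rinse off all food and put about 20 larvae in each lidded dish, with parallel dishes for filming and staining. Film both groups on plain agar.

Spend week one comparing four and six hours in your control genotype, with overnight deprivation as a positive control and fallback. Thirst may not matter at 5%, but check by giving some deprived larvae 15 minutes on water-soaked paper before filming. If crawling returns to fed levels without protein, suspect water balance and make both diets with water instead of PBS. Aim for ten brains per group, stained together and imaged at identical settings. Then run all three genotypes on three separate days. Start treatments yourself in the morning so the undergraduate can film while you dissect.

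Removing yeast also removes lipids and vitamins, so save the holidic medium for a final comparison with and without amino acids, if upstairs can supply both versions. Casein add-back is a rougher substitute. Diluted food suits chronic restriction better, and I'd skip slimfast, since without Gal80ts it affects growth long before your treatment window.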